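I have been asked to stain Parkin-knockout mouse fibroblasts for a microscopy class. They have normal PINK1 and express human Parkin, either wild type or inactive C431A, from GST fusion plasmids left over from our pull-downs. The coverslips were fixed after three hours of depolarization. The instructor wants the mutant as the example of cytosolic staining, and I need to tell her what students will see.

Mitochondrial staining arises when Parkin docks on phospho-ubiquitin, and normally becomes strong only as Parkin deposits more ubiquitin for PINK1 to phosphorylate. But GST dimerizes, so each docked mutant probably brings a partner, bypassing that feedback. I should therefore expect mitochondrial enrichment even without catalysis. For a largely cytosolic example, I will use HA-C431A. The evidence comes from overexpression in one cell line, so I will compare wild type and mutant with both tags in these fibroblasts. Adding A320R, which disrupts phospho-ubiquitin binding, should abolish the GST mutant's recruitment.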